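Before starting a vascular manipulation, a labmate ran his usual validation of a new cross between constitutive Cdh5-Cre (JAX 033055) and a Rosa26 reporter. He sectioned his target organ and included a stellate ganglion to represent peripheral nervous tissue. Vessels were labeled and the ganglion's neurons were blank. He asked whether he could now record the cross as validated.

He cannot yet, because he sampled sympathetic neurons, which this driver spares. Sensory neurons in lumbar dorsal root and nodose ganglia should be presumed almost uniformly recombined, probably from passing Cdh5 promoter activity before birth. He should collect both ganglia from several untreated adults, stain for NeuN and an endothelial marker, and score the share of neurons carrying reporter. Alleles may differ, and the evidence is sparse. If those neurons are positive, any later phenotype needs repeating with Tie2-Cre, which spares dorsal root neurons, with endothelial activity confirmed under each driver.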